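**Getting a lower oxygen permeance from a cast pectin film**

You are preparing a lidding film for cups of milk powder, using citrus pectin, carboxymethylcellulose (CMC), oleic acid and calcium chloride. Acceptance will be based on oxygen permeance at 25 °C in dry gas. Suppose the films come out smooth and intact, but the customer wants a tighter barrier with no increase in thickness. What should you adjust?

**What to look at.** Examine the calcium salt before its dose. Chloride gives a more oxygen-permeable dry film than propionate or acetate supplying the same calcium, and piling on more calcium can cause cracks.

**Why the salt matters.** With chloride, the mix sits around pH 3.5, where only about half of pectin's free carboxyl groups are ionized. The two weakly basic anions bring it to around 4.5. The better barrier could come from extra calcium bridges at that pH, or from the anion's own influence on packing. Replace the salt, since a pH correction alone addresses only the first route.

**Procedure.**

1. Combine 3.0 g pectin, 0.90 g CMC and 0.30 g oleic acid in 75 mL water.
2. Separately, dissolve 1.9 mmol of the replacement salt in 25 mL water. Preferably use 354 mg anhydrous calcium propionate, and otherwise 335 mg calcium acetate monohydrate.
3. Bring the blend to 75 °C and add the salt while stirring briskly. Keep stirring for 30 minutes before cooling.
4. Cast using a 1.2 mm blade gap, then dry at 40 °C for 18 hours. A solution up to about twice as viscous is normal, and film strength should be much the same.

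**Confirming the fix.** Different laboratories get different results from this change. Any gain in this blend tops out near sixfold and may be modest. Produce at least four independent films with the replacement and as many with 1.9 mmol chloride. Test both sets at the acceptance conditions, and multiply each permeance by the measured thickness. This tells you whether the change helps, without establishing the reason.

**Deciding.** If the sets overlap or the new films are worse, search for pinholes, cracks, leaking seals and readings at the instrument's limit, and return to chloride only after excluding them. If the new films are lower by more than the replicate scatter, write the new salt into the lidding recipe.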